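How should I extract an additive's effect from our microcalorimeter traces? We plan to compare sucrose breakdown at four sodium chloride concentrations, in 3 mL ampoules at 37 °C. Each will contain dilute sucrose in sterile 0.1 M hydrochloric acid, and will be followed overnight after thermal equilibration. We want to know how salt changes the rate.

Reducing a whole trace to one rate is risky when it contains parts that can mask one another. In growing cultures, an additive can alter a later phase or shift maximal rate and nutrient affinity in offsetting ways. There you would plot heat flow against cumulative heat and fit both parameters to every phase.

Your ampoules, however, contain neither cells nor enzyme. Acid hydrolysis of dilute sucrose is first order at constant acidity, so there are no metabolic phases and no saturation term to hide anything. Plot the logarithm of heat flow against time, take the negative slope as the rate constant, and divide each by the salt-free value.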